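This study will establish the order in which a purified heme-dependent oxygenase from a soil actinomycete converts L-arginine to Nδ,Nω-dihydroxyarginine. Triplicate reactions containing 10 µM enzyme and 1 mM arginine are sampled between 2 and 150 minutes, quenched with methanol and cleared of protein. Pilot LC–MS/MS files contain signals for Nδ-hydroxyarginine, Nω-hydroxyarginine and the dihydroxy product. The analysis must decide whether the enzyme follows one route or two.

Nδ,Nω-dihydroxyarginine can revert to monohydroxyarginine without enzyme, so detecting an isomer does not establish it as an intermediate. Enzyme-free controls never contain the dihydroxy compound and cannot settle the matter. Because support for this reversion is limited to one enzyme system, we will measure it here.

Supernatants will receive an internal standard and be injected 15 minutes after quenching, with isomers quantified by calibrated diagnostic fragments. The primary analysis will compare those readings with the same vials after 4 hours, 24 hours and 7 days at room temperature. Any isomer rising as the dihydroxy concentration, D, falls will be assigned a nonenzymatic source.

We will fit D(t) = D₀exp(−kt) and calculate f as isomer gained divided by D lost. The breakdown contribution to fresh samples will be estimated as f·k·∫D dt across incubation and handling, recognizing that quenching may alter k.

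Order will be confirmed from early time points and by supplying each isomer as substrate. An isomer explained by decay will receive a dashed arrow labeled "proposed nonenzymatic breakdown."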